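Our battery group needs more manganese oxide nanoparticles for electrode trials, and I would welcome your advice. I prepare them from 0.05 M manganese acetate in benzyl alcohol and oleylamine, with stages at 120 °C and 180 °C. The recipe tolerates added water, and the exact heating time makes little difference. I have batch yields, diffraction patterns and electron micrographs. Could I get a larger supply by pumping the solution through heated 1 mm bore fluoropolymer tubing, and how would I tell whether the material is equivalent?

It is worth trying, but run it with a water carrier that you deliberately allow to boil. An oxide-forming solution pumped alone is liable to block hot tubing. Steam is thought to prevent this by shoving the droplets of reaction liquid down the channel. Pressurizing the line or cutting back the water to calm the flow could therefore remove the protection you need.

This approach is established only for ceria, so treat these settings as starting values. Your high-boiling, largely water-immiscible medium and forgiving recipe make it a reasonable candidate.

1. Prepare your usual solution, and react a portion in a flask as a control.
2. Merge the remainder at 2 mL/min with 1.5 mL/min of water in a cold T-junction.
3. Pass the stream through 3 m of tubing at 120 °C, another 3 m at 180 °C and a final 3 m to cool.
4. Fit no back-pressure regulator. Anchor the outlet in a vented bottle behind a fume hood shield, since it may spit.
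5. Check both collected layers for particles. Try ethanol and cyclohexane as washes, and then dry the solid.
6. Follow a tracer pulse to find the real transit time. The usual πr²L/Q, using bore radius, length and combined flow, ignores the vapour. If yield is poor, try longer heated sections.
7. Calculate the maximum output as metal concentration × precursor flow × oxide mass per mole of manganese, using the phase that diffraction identifies. Compare this with your powder rate after correcting for water and ligand by thermogravimetry. Remember that manganese oxides can also gain or lose oxygen on heating.
8. Collect consecutive timed samples. Falling masses may reveal deposits, and neither extended operation nor pressure fluctuation has been characterized.
9. Compare phase, peak widths and micrographs with the control.

Ceria made this way keeps its shape but grows to about twice the batch size. Your oxide may respond differently, so establish its size and phase before making electrodes.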